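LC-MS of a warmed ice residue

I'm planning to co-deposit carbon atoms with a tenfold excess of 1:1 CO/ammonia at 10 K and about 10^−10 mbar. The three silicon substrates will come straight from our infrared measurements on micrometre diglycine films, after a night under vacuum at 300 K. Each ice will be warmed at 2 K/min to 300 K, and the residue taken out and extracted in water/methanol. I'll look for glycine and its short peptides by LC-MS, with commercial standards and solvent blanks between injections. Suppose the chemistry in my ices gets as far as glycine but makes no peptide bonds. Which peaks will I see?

You will see glycine (m/z 76.04 as [M+H]+) and almost certainly a large diglycine peak (m/z 133.06), even though your ices made no peptide bonds. Longer peptides should be absent unless they were impurities in the old films.

The diglycine comes from the substrates. It is a zwitterionic solid with negligible vapour pressure at 300 K, so a night under vacuum will leave it in place, and water/methanol will then dissolve it. A one-micrometre film holds roughly a micromole per square centimetre. Even a thousandth of that would be easy to detect.

The peak will look convincing because it will match your standard and appear in all three samples. Your solvent blanks cannot reveal its source, since they never touch the silicon.

Use new substrates, clean the holder, and take a substrate with no deposit through the whole cooling, warming and extraction sequence. An ice made with 13CO would also help, because products incorporating it would shift in mass while leftover diglycine would not.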